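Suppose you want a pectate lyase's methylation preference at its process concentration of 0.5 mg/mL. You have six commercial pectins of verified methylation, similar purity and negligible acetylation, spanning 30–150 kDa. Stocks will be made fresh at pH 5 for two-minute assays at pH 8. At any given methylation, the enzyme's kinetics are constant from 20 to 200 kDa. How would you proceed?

**Model answer.** Alkaline loss of methyl esters is the obvious worry, but fresh, mildly acidic stocks and brief assays leave it little opportunity.

The substrates vary in size as well as in the property under test. A second variable can distort a ranking, as when a lyase that favours short chains seems to prefer whatever methylation the most fragmented product carries. That requires the rate to respond to size, however, and all six pectins lie within the range where this enzyme's does not.

The ordinary comparison is therefore sound, and only one concentration is of interest. Measure initial rates at 235 nm with 0.5 mg/mL pectin and 1 mM calcium, plot them against methylation, and report the preference at that concentration.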